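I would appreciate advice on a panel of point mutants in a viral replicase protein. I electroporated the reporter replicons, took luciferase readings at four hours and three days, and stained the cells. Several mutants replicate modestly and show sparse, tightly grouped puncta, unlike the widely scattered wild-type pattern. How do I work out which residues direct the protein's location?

Such images arise from two linked processes. The replicon copies its RNA, and that RNA makes the protein you stain. A mutation that slows copying therefore lowers protein levels and may change the pattern without affecting targeting. Comparison with wild type alone cannot separate these explanations.

For each candidate, find preferably two equally defective mutants in a functionally unrelated region. Divide each three-day reading by its four-hour reading, normalize to the wild-type ratio, and make sure protein levels also match.

Stain those replicons together with your candidates, wild type and a polymerase-dead background control. In random positive cells, measure each punctum's distance from the nuclear edge and count puncta separately. Grouping that the matched controls lack goes beyond low replication, but grouping they share cannot be called specific. Sparseness is weaker evidence than position.

Add plasmid expression if you can, then check whatever it shows in replicating cells, since certain hepatitis C NS5A mutants cluster only from plasmids. Results elsewhere have been inconsistent, so see whether your conclusion survives independent repeats.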